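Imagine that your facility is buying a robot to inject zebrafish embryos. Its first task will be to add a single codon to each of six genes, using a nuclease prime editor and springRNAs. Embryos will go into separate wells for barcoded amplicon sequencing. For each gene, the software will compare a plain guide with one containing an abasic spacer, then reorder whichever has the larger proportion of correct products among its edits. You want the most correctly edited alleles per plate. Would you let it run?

Look at the words "among its edits". The software is ignoring every unedited copy, so a guide can win just by making fewer mistakes. And you are offering it a guide that does just that. SpringRNA products often contain extra bases copied from the scaffold. The spacer cuts those down, yet in zebrafish embryos exact insertions don't go up by any amount you can detect. The score can double, the robot reorders the spacer, and your plates are no richer in the allele you wanted.

So what do we change? Above all, we offer it a better guide. Give each gene a pegRNA with a short homology arm, and expect several times as many exact insertions as you would get with a springRNA. Make the arm 13 or 14 nucleotides and the primer-binding site 10 to 13. I can't promise those are the very best lengths, but they work. Resist making everything longer, because an arm of around 35 with a slightly longer binding site can cost you yield.

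Next, load the editor as mRNA. For a three-base insert, you will get about as many exact edits as with ribonucleoprotein, and fewer indels.

Then lay out the plate. For each gene, inject the pegRNA and a matched springRNA, with about ten embryos apiece, and keep the spacer as a third group if you are still considering it. Sequence every embryo separately.

Now rewrite the score. Divide exact reads by all reads, including the unedited ones. Give no partial credit for scaffold-containing reads, however nearly right they look. If you later want lines, count transmission in the offspring as a separate measurement.

Would I let it run? Yes, once the six pegRNAs are on the plate and the software is reordering by exact reads out of all reads.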